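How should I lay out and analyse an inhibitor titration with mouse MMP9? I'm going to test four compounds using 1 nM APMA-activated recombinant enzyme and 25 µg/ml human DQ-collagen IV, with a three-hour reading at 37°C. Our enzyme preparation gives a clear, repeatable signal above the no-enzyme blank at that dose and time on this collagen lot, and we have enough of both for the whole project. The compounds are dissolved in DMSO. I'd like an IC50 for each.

Your conditions are fine, so run a standard titration.

The usual worry with this pairing is that mouse MMP9 at about 1 nM is expected to give no usable signal on human DQ-collagen IV, even when it cleaves gelatin or a peptide. People who transfer a human assay directly can end up with nothing to inhibit. You already have a clear signal from the same preparation, at the same dose, on the same collagen lot. That settles the matter for your experiment, and you need neither a different substrate nor another pilot plate.

1. Activate the enzyme with APMA exactly as you do now, and keep your current assay buffer.
2. Prepare a dilution series for each compound. Ten threefold steps centred on the expected potency make a reasonable layout. Keep the final DMSO concentration low and identical in all wells.
3. Assign triplicate wells to each concentration. On every plate, include uninhibited wells containing enzyme and DMSO, and blanks containing DMSO without enzyme.
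4. Mix enzyme with the compounds and preincubate all wells for the same length of time.
5. Start the reactions with DQ-collagen IV, giving final concentrations of 25 µg/ml substrate and 1 nM enzyme.
6. Seal the plate, protect it from light, and incubate for three hours at 37°C. Read at 495 nm excitation and 515 nm emission.
7. Average each plate's blanks and uninhibited wells, then calculate percent inhibition for every compound well as 100 × [1 − (inhibited − blank) / (uninhibited − blank)]. A well halfway between the two controls comes out at 50%.
8. Fit a four-parameter logistic curve to inhibition against log concentration, and take the IC50 from the fit.

Repeat the titrations on separate days, and report each compound's IC50 and its spread together with the enzyme dose, substrate and incubation time.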